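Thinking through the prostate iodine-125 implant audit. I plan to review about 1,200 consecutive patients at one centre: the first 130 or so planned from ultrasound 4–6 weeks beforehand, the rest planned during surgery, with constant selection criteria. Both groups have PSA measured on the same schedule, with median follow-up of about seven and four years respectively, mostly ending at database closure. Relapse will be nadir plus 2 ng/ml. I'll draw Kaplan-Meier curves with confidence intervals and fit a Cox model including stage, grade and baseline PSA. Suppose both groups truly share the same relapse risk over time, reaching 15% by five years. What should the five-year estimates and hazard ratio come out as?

Consider what a surviving tumour cell experiences. It receives most of its dose over the first six months or so, and may then take years to regrow enough to lift PSA by 2 ng/ml. In a recently treated man, the database may close before that happens, so the later group will show a smaller crude proportion of relapses.

Your analysis handles this, however. Kaplan-Meier counts each man only while he is observed, and the Cox model compares men at the same time since implantation. Bias would require those censored to have a different outlook from those remaining. The closure date is unrelated to what their tumour cells are doing, and selection criteria are constant, so there is little room for that. With a median follow-up of four years among roughly 1,070 men, a few hundred should still inform the five-year estimate.

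Irradiated benign tissue can also produce a temporary PSA bounce, usually in the first three years, which sometimes crosses your threshold. With the same schedule and definition, that should affect both groups alike. Nadir plus 2 also dates failure when the threshold is crossed, so it avoids the backdating that made older definitions sensitive to follow-up length.

You should therefore expect both five-year relapse estimates to be near 15%, or 85% relapse-free, with a hazard ratio near 1. As rough guides, the 95% intervals would be 9–22% for the early group and 12–18% for the later one, while the hazard ratio's interval would be about 0.6–1.6, limited mainly by the few events among the first 130 men. Shorter follow-up makes the tail of the later curve less precise, but it will not systematically favour planning during surgery.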